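Cell fractionation is meant to reveal where a protein lives. However, the mitochondrial membrane protein MITOL can appear among the soluble proteins, possibly because an enzyme keeps pulling it from membranes after the cells are broken.

Refrigerated respiratory syncytial virus antigen also drifts. Within days, much of its fusion protein refolds spontaneously, and antibodies to the original shape barely bind. In each case, material regarded as untouched has moved on during handling.

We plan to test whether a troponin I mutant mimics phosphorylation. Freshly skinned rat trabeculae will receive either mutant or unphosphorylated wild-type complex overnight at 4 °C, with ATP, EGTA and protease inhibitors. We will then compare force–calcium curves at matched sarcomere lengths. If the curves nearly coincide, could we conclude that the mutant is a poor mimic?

That reading assumes that the control survives a long wait unchanged. Wild-type troponin is our counterpart of the original antigen, and the skinned tissue, like the homogenate, may hold working enzymes. This exchange can leave troponin I near 0.9 mol phosphate per mol, probably through retained kinases. The control would already be desensitised to calcium, so we might discard a good mimic. Refolded antigen is beyond rescue, but our control can be reset just before measurement.

1. Finish exchange in both groups, then wash out ATP with rigor buffer.
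2. Wash into EGTA-free rigor buffer containing 1 mM MnCl₂.
3. Treat both groups with lambda phosphatase, 3,000 units/mL, for an hour at room temperature.
4. Rinse in relaxing solution and record promptly.
5. Interpret the curves only if Phos-tag blots put the wild-type control below 0.1 mol/mol.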